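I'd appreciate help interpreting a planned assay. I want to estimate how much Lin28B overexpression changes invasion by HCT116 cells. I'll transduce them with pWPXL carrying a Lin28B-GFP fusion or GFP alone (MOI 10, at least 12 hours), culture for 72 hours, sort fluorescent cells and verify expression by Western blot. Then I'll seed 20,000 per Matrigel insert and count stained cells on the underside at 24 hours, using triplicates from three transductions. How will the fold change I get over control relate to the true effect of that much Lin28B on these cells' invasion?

The detail that stands out is that you are expressing a fusion, with about 27 kDa of GFP attached to an RNA-binding protein of similar size. Fluorescence and a Western blot show that the protein is present, but neither shows that it binds RNA. If the tag disabled Lin28B, your fold change would be pulled towards 1.

For that to happen, GFP would have to prevent folding or obstruct the RNA-binding surfaces. Lin28B binds RNA through a cold-shock domain and a pair of zinc knuckles, which are compact modules flanked by flexible terminal regions. GFP folds independently, and at either end it sits on a natural tether away from those surfaces. Proteins built this way generally tolerate terminal tags well. Expression from pWPXL's strong EF1α promoter also makes a modest loss of affinity less important. Nothing in your design suggests an inactive fusion, so I would not discount the result on that basis.

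The comparison is otherwise well matched. Both groups experience lentiviral transduction, GFP expression and sorting, so the effects of those steps should largely cancel. Sorting removes the untransduced cells that would dilute a difference, and 72 hours is a reasonable period for Lin28B to accumulate and begin acting on let-7 and its mRNA targets. Equal seeding and a 24-hour endpoint make the underside counts a fair measure of relative invasion.

Your fold change should therefore approximate the true effect of that level of Lin28B on HCT116 invasion through Matrigel, within experimental scatter. Average the triplicate inserts within each transduction, divide the Lin28B-GFP mean by its matched GFP mean, and report the geometric mean of the three ratios with a confidence interval, using n = 3. If you count twice as many cells, you can read that as roughly a doubling of invasion at the expression level on your blot.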